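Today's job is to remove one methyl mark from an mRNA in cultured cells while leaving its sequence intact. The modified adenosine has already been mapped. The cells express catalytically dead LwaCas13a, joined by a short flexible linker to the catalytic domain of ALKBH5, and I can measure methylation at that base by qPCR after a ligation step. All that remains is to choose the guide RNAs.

My instinct is to bind beside the mark, since ALKBH5 prefers single-stranded RNA. With this fusion, though, even a 3-nt gap can mean no demethylation, and offsets from other Cas13 editors do not transfer. The spacer should cover the adenosine. Calling that base 0, I will take the reverse complement of −14 to +13, checking that these 28 nt are unique. The best position within the spacer is unsettled, so I will also try two shifted windows that still contain it. Evidence for the sharp boundary is thin, so I will check it with one flanking guide.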